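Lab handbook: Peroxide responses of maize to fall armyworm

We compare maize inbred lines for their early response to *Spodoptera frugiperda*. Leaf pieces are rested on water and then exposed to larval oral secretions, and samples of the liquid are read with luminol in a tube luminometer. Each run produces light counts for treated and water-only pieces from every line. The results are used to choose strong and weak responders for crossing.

The counts arise when peroxide released by the leaf drives the oxidation of luminol. Secretions travel into the reading tube with the sample, so they can affect that reaction directly. Crude *Mythimna loreyi* secretions suppress the light even at 1:500 and can make responsive rice leaves look inactive. The inhibitor is unidentified and the evidence is limited to that pairing, so step 5 is essential for our insect.

1. Collect from late-instar larvae fed maize for at least three days, so that the secretions reflect the host. Save a crude portion for checking.
2. Centrifuge at 14,000 × g for 10 minutes at 4°C to clear debris. Record the supernatant volume for dosing.
3. **Dialyze the unheated supernatant with a 3.5 kDa membrane.** Start with one night in excess cold water, replaced several times. This step matters most because it lets small inhibitors escape. Heat and sterile filtration are unlikely to help, and dilution also reduces the elicitor.
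4. Keep the liquid inside the tubing, which holds the large molecules. Record its volume and store aliquots at −80°C.
5. Test detection without leaves. Read water, crude and dialyzed material at working strength, with and without 2 µM H2O2, after five minutes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If it stays well under one, extend dialysis and make standards in that preparation.
6. Dose rested pieces at 1:100, confirming that this rice-derived dose elicits in maize. To allow for swelling, add (assay volume / 100) × (recovered volume / starting volume).
7. Read treated and water-only pieces before dosing and at about one, three and five hours, so that a slow rise is caught. Convert with an H2O2 standard curve and subtract baselines.
8. Report rankings as responses to the high-molecular-weight fraction, because small elicitors such as fatty acid conjugates may have been removed.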